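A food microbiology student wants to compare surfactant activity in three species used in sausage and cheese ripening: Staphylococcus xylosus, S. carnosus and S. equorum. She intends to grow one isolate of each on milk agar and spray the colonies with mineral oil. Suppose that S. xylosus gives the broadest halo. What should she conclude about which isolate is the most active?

Question 1. Does the halo settle the matter?

It shows only that S. xylosus leads by halo. On 1.5% tryptic soy agar, an S. aureus strain has a smaller 24-hour halo than an S. epidermidis strain, although its rinsed 18-hour colonies give the more active extract. The same reversal is unproven for food isolates on milk agar, but she cannot assume that her extracts will follow her halos.

Question 2. How should she check?

She should start with a drop-spreading assay, using three independent cultures per isolate. She rinses unsprayed 18-hour colonies with water, suspends each isolate in 500 µL of sterile water and vortexes for 10 seconds. Unrinsed 24-hour colonies, suspended to matching optical densities, control for handling. She then pipettes 20 µL onto Parafilm M, includes water and 1% SDS, and reads diameters at one minute. Broader drops indicate stronger activity.

Question 3. What if S. carnosus gives the broadest drops?

Provided that the differences exceed replicate error, she keeps both orders. She reports S. xylosus as first by oil halo and S. carnosus as first by drop spreading.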